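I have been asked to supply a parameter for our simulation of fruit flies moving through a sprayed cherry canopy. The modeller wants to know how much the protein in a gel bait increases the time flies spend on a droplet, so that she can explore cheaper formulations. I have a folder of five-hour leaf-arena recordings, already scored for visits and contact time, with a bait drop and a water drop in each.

The usual calculation divides bait contact time by water contact time, which credits protein with everything a moist gel does. Plain agar alone can accumulate many times water's contact time, so that parameter could be badly inflated.

I will record new arenas pairing bait with equal-volume, additive-free agar that lasts five hours, and others pairing agar with water to measure the blank's effect. Sides will be randomised and pairings analysed separately. The modeller gets the directly measured bait-to-agar ratio and its confidence interval across arenas, labelled as a short-range laboratory response to the whole formulation.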